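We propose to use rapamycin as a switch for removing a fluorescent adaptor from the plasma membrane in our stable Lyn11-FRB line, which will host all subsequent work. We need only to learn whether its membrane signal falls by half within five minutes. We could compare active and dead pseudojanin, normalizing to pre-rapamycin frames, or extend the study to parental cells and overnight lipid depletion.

The shorter design has no unmodified baseline. That matters when shared machinery produces part of the effect in advance, and the remainder is taken for the whole. A supposedly harmless fluorescent tag can likewise kill vulnerable cells and mask a test protein's toxicity. Here, Lyn11-FRB might lower the adaptor's starting localization, unseen by either the dead enzyme or normalization, and so understate its natural lipid dependence.

However, you make no claim about natural dependence. You ask how a switch performs in this line, where the anchor will always be present. Even if some adaptor has been displaced, what remains is exactly the pool you need to remove. Run the active and dead comparison as written, and read the normalized signal at five minutes.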